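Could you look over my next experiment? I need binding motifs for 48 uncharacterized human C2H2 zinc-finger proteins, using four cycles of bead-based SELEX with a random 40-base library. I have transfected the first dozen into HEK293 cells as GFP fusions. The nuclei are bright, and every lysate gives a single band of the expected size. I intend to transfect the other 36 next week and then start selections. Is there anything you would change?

Yes, move the panel into wheat germ extract first. Plan on motifs from about half your proteins that way, against perhaps one in six from lysate and one in ten from E. coli-based translation. Your bright nuclei and clean bands establish expression, but preparations that yield nothing usually look just as good.

Reclone into an SP6 wheat germ vector with N-terminal eGFP, trying both full-length and array-only forms of large proteins. Use 5 µL of coupled transcription-translation reaction per selection per cycle. Capture for an hour on BSA-blocked protein G beads carrying anti-GFP, and wash. Add library for an hour in zinc-supplemented buffer at pH 7 with about 140 mM KCl, then wash thoroughly. Follow each PCR with one cycle in fresh primers and nucleotides, and then mung bean nuclease.

The gap between sources is approximate and unexplained, so run your dozen lysates beside matching wheat germ preparations, include known binders, and count reproducible motifs. Confirm hits independently or by replication, and make further lysates only for rescue.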